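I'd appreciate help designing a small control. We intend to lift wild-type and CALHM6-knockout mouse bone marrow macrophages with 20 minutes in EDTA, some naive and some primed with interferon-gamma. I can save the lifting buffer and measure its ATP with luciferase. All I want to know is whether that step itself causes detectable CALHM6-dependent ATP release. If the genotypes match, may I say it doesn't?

Yes. Chelation misleads when it is used to ask whether CALHM6 has any role in ATP release, because it misses the contribution seen during hours of poly(I:C) and LPS stimulation. In your case, the EDTA step is the very condition of interest, so the direct measurement is the right one.

1. Plate equal numbers of each genotype, naive and primed, using cells from independent mice.
2. Wash all wells gently and identically, because rough handling can release ATP.
3. Give half the wells your lifting buffer, and half a matching calcium-containing buffer without EDTA. Incubate for 20 minutes at the temperature you will use for harvesting.
4. Collect the buffer, spin it gently to remove detached cells, and assay the supernatant promptly.
5. Prepare nanomolar ATP standards in each buffer. Luciferase needs magnesium, which EDTA binds, so confirm that ATP spiked into the lifting buffer is readily detected.
6. Compare LDH release, since unequal damage could distort the comparison. Bear in mind that it reveals only substantial differences in lysis.
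7. For each genotype, subtract the control-buffer value from the EDTA value. Then subtract the knockout's change from the wild type's. Do this separately for naive and primed cells, and give a confidence interval for each.

Expect no detectable CALHM6-dependent release in either group, even though priming induces the protein. The reason calcium removal is ineffective has not been settled, but your conclusion holds whatever it turns out to be. A long stimulation arm would tell you nothing about your harvest.

If the genotypes match and the spike is recovered, write that the 20-minute EDTA step causes no detectable CALHM6-dependent ATP release, and lift your cells as planned.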